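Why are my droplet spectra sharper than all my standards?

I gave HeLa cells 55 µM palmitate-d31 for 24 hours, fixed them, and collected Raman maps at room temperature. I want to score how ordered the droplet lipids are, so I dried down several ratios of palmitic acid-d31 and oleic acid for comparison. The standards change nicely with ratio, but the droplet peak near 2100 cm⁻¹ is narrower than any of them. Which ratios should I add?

More ratios are unlikely to help. Your droplets have ordered chains, whereas oleic-rich standards are fluid, and adding more palmitic acid gives patchy spots, probably through incomplete mixing. Switch to the phospholipids DPPC-d62 and unlabeled DOPC. Their mixtures span nearly the whole cellular range, even though droplets are mostly neutral lipid.

Mix them in chloroform at x = DOPC/DPPC-d62 from 0 to 8 in steps of 0.5. Dry spots on calcium fluoride and check that about ten positions per spot agree at room temperature. Crop to 2000–2300 cm⁻¹, remove the slope, and normalize. Regress each wavenumber's intensity on x using piecewise cubic Hermite polynomials, with knots at 0, 2, 4, 6 and 8, to obtain y(x).

Mask weak pixels and fit the rest by least squares with y(x) and measured background, both nonnegatively weighted, plus a straight baseline. Read x as an order index, and expect your droplets near 0. If they peak below pure DPPC-d62 in wavenumber, report them as out of range, since the fit probably exaggerates their disorder.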